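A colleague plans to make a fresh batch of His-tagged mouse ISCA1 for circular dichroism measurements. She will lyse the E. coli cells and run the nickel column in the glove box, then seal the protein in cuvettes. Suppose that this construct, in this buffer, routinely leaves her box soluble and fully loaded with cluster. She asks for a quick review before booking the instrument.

Her construct already comes through the box soluble and loaded in this very buffer. Purifying in air becomes useful when anaerobic handling costs you the protein, as can happen when mouse His-ISCA1 precipitates. She has no such loss to prevent, and exposure to air can modify a cluster that stays bound. ISCA1's loading and transfer vary from lab to lab, so her own experience is the best guide, backed by a spectrum and an iron and sulfide check on the new batch. She should purify anaerobically as planned.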